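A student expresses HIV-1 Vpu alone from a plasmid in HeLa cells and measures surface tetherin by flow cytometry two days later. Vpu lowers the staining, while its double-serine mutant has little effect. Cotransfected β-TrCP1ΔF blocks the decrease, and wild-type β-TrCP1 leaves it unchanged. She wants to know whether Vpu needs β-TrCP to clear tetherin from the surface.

**1. What has she established?**

She has shown only motif dependence. Both perturbations disable one docking site, potentially excluding other partners, and the inert control may occupy it less persistently.

**2. Which experiment tests the ligase?**

She should compare Vpu with its mutant, each normalized to vector, in parental, β-TrCP1/2 double-knockout and add-back cells. Dependence means Vpu's advantage disappears, then returns.

**3. Would surviving siRNA prove independence?**

No. Vpu activity can survive knockdown, yet knockout can remove nearly all its motif-dependent activity. Findings vary between laboratories, so she must check her line.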